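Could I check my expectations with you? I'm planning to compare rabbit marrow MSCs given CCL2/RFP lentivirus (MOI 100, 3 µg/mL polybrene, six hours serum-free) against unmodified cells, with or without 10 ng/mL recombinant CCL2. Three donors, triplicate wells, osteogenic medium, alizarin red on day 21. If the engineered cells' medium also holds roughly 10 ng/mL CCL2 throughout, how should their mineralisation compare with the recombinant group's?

A lentiviral vector integrates its cassette into the genome, so the cells keep secreting CCL2 long after the virus and polybrene have been washed away. That CCL2 acts from outside the cell, through the same receptors as added protein. At 10 ng/mL, both groups would see roughly 1 nM, so they should receive much the same signal, assuming your recombinant protein is active on rabbit cells and replenished at each feed.

The engineered cells have also been through transduction, so I wonder whether that could shift mineralisation by itself. It would have to leave them with a lasting loss of growth or osteogenic capacity. An MOI of 100 is high, but MSCs are fairly hard to transduce, and they generally keep their ability to differentiate after taking up a fluorescent reporter vector. Polybrene can slow their proliferation, but 3 µg/mL for six hours is a mild exposure, and six hours without serum is brief. Osteogenic induction also normally starts near confluence, so a small growth lag has little influence on how much mineral accumulates over three weeks. I wouldn't expect the procedure to change the comparison appreciably.

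Then there is how much CCL2 should do here at all. Its main job is recruiting monocytes, and much of its influence on bone runs through macrophages and osteoclasts, which are largely absent from passaged MSC cultures. Your osteogenic medium will be the dominant stimulus.

So I'd expect the engineered and recombinant groups to mineralise to about the same extent, with both probably close to the untreated cells. Differences between rabbits could easily exceed those between treatments, so average the triplicates and compare within each donor, giving an n of three. That won't resolve a subtle difference, but similar alizarin red staining on day 21 is the sensible expectation.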